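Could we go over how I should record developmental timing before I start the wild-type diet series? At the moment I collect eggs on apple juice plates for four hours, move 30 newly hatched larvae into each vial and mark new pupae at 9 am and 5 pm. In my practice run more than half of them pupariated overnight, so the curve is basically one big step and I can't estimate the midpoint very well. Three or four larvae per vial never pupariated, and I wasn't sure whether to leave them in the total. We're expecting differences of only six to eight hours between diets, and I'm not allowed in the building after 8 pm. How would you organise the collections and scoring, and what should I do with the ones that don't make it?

I'd stagger two cohorts by 12 hours, so one covers the other's night. Collect eggs from 8 to 10 am and 6 to 8 pm for a workable ten-hour approximation, then transfer hatchlings about 24 hours later, finishing before closing. Start five vials of 30 per diet per cohort, and repeat three times.

Score every two to three hours from 8 am until just before 8 pm. Plot against hours since each collection's midpoint, check that the cohorts roughly agree, and estimate the time to 50% pupariation from both, treating vials as replicates. Constant light at 25°C helps reduce time-of-day effects.

Losing three or four larvae is normal. Calculate timing from those that pupariate and report survival out of 30 separately, checking for several more days so stragglers aren't counted as dead.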